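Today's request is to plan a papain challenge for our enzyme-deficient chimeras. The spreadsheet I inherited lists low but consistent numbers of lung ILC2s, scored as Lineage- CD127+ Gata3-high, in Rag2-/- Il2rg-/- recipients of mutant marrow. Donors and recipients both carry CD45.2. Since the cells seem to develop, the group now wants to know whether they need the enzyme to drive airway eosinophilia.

Before testing function, I need evidence that mutant ILC2s exist. That spreadsheet column could consist entirely of immature host cells, and I would then mistake failed development for failed activation. Such background turns up in some labs only, so ours needs measuring.

First I'll stain mutant chimeras beside wild-type chimeras and ungrafted hosts with matching conditioning. Among Lineage- CD127+ Gata3-high RORγt- events, I'll count only ST2+ CD25+ cells, since the host population lacks both markers. If ungrafted lungs have virtually none and both chimera groups clearly exceed them, I'll schedule papain. Otherwise, I must establish the cells' origin first.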